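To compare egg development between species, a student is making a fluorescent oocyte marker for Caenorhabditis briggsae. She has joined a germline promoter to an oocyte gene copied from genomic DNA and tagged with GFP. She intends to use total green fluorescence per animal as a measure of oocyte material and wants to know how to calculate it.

Total light equals oocyte GFP plus GFP elsewhere plus autofluorescence. Subtracting untagged animals removes only the last term, and the promoter cannot guarantee that the middle term is zero. Her gene retains its introns, and in C. elegans such constructs can also be expressed in intestine, possibly through intronic GATA-factor sites. Whether hers is needs checking.

She should therefore measure the gut separately and subtract the mean from age-matched untagged animals imaged identically. A GFP-specific excess beyond control variation, recurring across insertions, is probably real. In that case, she should quantify only outlined oocytes.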